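If you engineered a leaf to make plastic, you would expect to harvest when gene expression peaks, around day 4. But with the polymer PHB made in the cytosol, you'd find nothing, probably because it accumulates so slowly. Deliver the genes again, wait until day 13, and you can measure it.

Now think of Toxoplasma, whose survival we count by the holes it clears in a sheet of cells. Certain mutants survive the drug atovaquone but grow slowly in it, so they look dead at one week and alive at twelve days. In each case, someone else's pace has set the deadline, and a working system gets written off.

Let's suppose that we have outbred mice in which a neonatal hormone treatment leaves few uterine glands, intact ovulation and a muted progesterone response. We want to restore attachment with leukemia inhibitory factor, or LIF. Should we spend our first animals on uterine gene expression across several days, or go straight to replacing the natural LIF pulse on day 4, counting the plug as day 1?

Going straight in assumes that damaged tissue keeps normal time. If priming creeps along like the polymer or the parasites, we'd see no attachment and wrongly decide that LIF cannot help. And notice a difference: we can't just leave this experiment running, because the injection must find the uterus ready.

So measure first. In uterine Sav1 knockouts, weak progesterone signaling makes receptivity late, and day 5 LIF succeeds where day 4 fails. Our mice may or may not share that lag. Compare Ihh, Hdc, Fst and Ltf on days 4 and 5 with day 4 controls, and give 50 µg LIF or vehicle at the closest match. Then assess decidualization separately. If it's poor, ask whether longer priming helps by inducing diapause: remove the ovaries on day 4, give 2 mg progesterone daily from day 5, and add 25 ng estradiol with LIF on day 9.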